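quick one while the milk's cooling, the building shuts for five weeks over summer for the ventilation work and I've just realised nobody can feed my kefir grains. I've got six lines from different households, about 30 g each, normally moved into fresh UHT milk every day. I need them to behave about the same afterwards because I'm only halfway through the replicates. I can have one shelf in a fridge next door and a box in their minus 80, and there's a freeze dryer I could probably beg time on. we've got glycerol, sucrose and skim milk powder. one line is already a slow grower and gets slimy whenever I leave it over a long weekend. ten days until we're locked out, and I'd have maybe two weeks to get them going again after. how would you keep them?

I'd split each line between the minus 80 and the fridge, skipping freeze drying because recovery tends to be slower.

1. Freeze two 10 g portions, covered in sterile 10% skim milk with 10% glycerol.
2. Refrigerate the remainder at 4 °C in 200 mL UHT milk, with lids slightly loose.
3. Trial freezing a little of the slow line today and thaw it in two days. If it struggles, refrigerate more of that line.
4. Afterwards, thaw quickly in room temperature water, rinse in milk and feed daily for the fortnight.

Record 24-hour pH and weight gain now, and resume once those match for three transfers. Use the same storage method across lines if possible, and treat the shutdown as a block in your analysis, since communities can shift.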